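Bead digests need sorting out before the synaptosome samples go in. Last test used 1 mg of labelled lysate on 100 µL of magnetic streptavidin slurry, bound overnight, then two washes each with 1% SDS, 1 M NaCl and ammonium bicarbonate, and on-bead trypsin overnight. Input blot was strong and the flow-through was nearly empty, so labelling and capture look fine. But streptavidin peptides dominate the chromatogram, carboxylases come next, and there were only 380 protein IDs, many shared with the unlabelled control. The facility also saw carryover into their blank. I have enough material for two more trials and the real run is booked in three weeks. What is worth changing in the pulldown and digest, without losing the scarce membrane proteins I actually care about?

Cut the beads and stop digesting streptavidin, which is probably masking your IDs.

1. In trial one, compare 10, 25 and 50 µL slurry per mg, keeping the lowest that clears the flow-through. Add 0.1 M sodium carbonate and 2 M urea washes to reduce background.
2. In trial two, compare a three-hour trypsin digest with my preferred option: beads acetylated with sulfo-NHS acetate before binding, on-bead Lys-C, then trypsin on the supernatant. Include unlabelled controls and judge by enriched membrane proteins.
3. Throughout, solubilise in 1% SDS and dilute to 0.2% for binding. Digest in 0.5% deoxycholate, removing it by acidified ethyl acetate extraction before desalting.

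Carboxylases are naturally biotinylated and will survive washing. For carryover, request smaller injections, controls first and intervening washes.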